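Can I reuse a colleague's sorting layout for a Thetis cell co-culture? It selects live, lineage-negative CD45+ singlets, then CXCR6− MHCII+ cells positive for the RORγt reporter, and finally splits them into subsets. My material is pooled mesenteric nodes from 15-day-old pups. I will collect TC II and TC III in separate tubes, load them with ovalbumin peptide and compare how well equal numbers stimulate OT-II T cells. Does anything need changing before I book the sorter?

The standard layout selects RORγt+ cells before separating subsets, and its weakness is that it loses Thetis cells with very little RORγt. That matters for TC I. In mesenteric nodes at around two weeks, close to half of that subset falls below the reporter threshold, and fate mapping leaves most of those cells unmarked. Anyone wanting all TC I should collect lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells with no reporter requirement.

You are collecting TC II and TC III, however. Both express more RORγt, so the reporter gate suits them and you can use your colleague's layout as it stands.

On the day, position the reporter boundary with cells from a non-reporter mouse, check compensation, and confirm that the saved subset gates fit your staining. Sort the two populations into their own tubes and, if the yield allows, rerun a little of each to check purity. Then load them with peptide and plate equal numbers of viable cells with your OT-II cells as planned.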